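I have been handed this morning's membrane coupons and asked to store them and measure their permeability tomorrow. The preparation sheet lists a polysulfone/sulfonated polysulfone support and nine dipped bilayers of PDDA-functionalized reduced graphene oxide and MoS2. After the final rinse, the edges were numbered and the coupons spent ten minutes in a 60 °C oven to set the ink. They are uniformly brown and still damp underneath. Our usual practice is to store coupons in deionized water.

My only question before filling the jars is whether these films will stay on. Dipped MoS2 multilayers can separate from this kind of support when they go into water without ever having been dried. In that state, the attraction between charges is not always enough to anchor them.

That does not describe this batch. The oven time for the ink came after the last rinse and before storage, and ten minutes at 60 °C is just the partial drying I would have chosen for adhesion. The damp undersides also suggest that the supports have not dehydrated. Another spell in the oven would only risk collapsing their pores, and so would leaving them on the bench overnight.

I will put them into deionized water now, as we normally do. Tomorrow I will give each its usual visual inspection, mount it, wait for steady flow, and collect a timed volume. Dividing liters by square meters, hours and bar gives the permeability. I will record our routine polyethylene glycol rejection beside it and report the values in the ordinary way.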